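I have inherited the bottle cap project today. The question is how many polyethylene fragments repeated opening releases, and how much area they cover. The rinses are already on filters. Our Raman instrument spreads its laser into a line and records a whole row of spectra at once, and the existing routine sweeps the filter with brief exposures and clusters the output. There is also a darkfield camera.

What does a pixel need in order to be counted? It needs a recognisable spectrum, and edges give the poorest ones. Recording a row at once does not change that. I should expect trimmed outlines and some vanished fragments, with area suffering most.

So I will get the shapes from the camera. I need a flat filter, separated fragments and more than about 50 pixels on the smallest. I will blur slightly, threshold against the Gaussian-weighted neighbourhood mean minus a constant, and tune large and small windows on several pictures I have outlined by hand. Matching totals could hide equal numbers of misses and false objects, so I will look at both.

Then I will park on each fragment's centre for around 20 s, checking that this gives a good library match with our optics. My answer is the count and camera area of the polyethylene matches.

Reports from elsewhere are mixed, and our sweep may do better than I fear. Tomorrow I will overlay one on its photograph and remeasure whatever it left blank.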